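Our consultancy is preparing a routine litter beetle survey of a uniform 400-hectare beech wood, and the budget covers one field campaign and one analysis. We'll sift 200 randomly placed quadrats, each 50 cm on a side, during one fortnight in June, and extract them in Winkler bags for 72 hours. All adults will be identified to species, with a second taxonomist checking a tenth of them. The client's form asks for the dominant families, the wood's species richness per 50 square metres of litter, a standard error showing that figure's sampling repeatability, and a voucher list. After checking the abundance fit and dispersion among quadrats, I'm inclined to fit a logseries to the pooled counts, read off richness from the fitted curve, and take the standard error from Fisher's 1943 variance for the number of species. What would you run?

Your 200 quadrats add up to exactly 50 square metres, so the richness on the form is at the effort you actually sampled. No extrapolation is needed, and a logseries fitted from the total individuals and species will return your observed count. The model's real job is to supply the standard error.

The main question is whether Fisher's variance describes the right kind of uncertainty. It concerns repeated samples from the same community, with each species keeping its underlying abundance, and for large catches it is close to alpha times the natural logarithm of two. That matches repeatability within this wood. The larger variance, roughly equal to the species count itself, also allows the community's abundances to be drawn afresh, which the client has not asked about.

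Clumping could make the error somewhat optimistic, because litter beetles do not arrive independently. However, variation in richness comes mostly from rare species being caught or missed, and aggregation in common species hardly affects that. With 200 random quadrats in uniform woodland I would expect a reasonable approximation, and your planned fit and dispersion checks address this assumption. A simple quadrat bootstrap would be no improvement, since it can never draw the species you missed and tends to understate their contribution.

Incomplete Winkler extraction and the June window affect which beetles are available to be counted, but a repeat of the same protocol would share those limits. Identification error is reasonably covered by your second taxonomist.

I would run it as you propose. Fit the logseries after your checks, and report the richness of adults extracted from 50 square metres in June, with the square root of Fisher's variance as its standard error, alongside the dominant families and voucher list.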